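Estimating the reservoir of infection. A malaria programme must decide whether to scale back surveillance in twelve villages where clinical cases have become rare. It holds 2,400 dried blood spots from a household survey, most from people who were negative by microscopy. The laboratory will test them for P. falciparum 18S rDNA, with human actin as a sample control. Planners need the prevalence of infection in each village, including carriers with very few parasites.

Limit lysis to one hour, and count a negative only when a low-density parasite control has succeeded in the same extraction batch. Overnight lysis in guanidine thiocyanate at 65 °C seems a sensible way to release more DNA, but it can make sparse parasite DNA undetectable while improving actin. Carriers then appear to be valid negatives, and surveillance may be withdrawn from villages that need it.

1. Prepare 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris at pH 6.0–6.5. Keep the alcohol and do not substitute guanidine hydrochloride, since either change can abolish parasite detection.
2. Give each batch a blank and a 50 µL spot containing about 2,000 parasites/mL.
3. Shake the spots in buffer at 65 °C for one hour. Allow two hours if the extract is intended for a long amplicon, such as the roughly 2 kb kelch13 product.
4. Bind to silica, wash and elute immediately. Any batch that cannot be finished that day should stay dry until the next morning.
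5. Run both qPCR assays. Expect the positive control near Ct 29–30 for 18S and 27–28 for actin, but establish reference values from your own eluates.
6. If the parasite control fails, repeat the batch from fresh spots regardless of actin. Investigate any positive blank.
7. Divide the number of positive people by the number with valid results in each village, and report the detection limit alongside this prevalence.

Test any proposed change against the one-hour procedure with at least three low-density spots and duplicate reactions. With efficient amplification, relative parasite recovery is about 2^(reference Ct − new Ct). Confirm the choice in the final assay.

The supporting evidence comes from cultured parasites in one laboratory, so validate the procedure on field spots. Neither the mechanism nor the time at which loss begins is known.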